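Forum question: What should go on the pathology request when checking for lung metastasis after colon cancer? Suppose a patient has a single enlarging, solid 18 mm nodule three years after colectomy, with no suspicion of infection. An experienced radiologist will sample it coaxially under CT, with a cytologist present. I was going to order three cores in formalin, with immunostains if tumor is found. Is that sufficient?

Best answer: Add a cell block to that request. In mostly solid lung lesions, ordering only cores leaves roughly one cancer in ten undetected, and here that could mean mistaking a recurrence for a scar.

Once the three cores are out, the radiologist attaches a syringe to the introducer and aspirates before withdrawing, unless the patient is unstable. Aspirate goes into its own pot of 10% formalin, labeled for a cell block. Order this in advance so that it does not depend on how the cores look, because some cancers show up in the block while the cores read as benign.

Keep all three cores, as a block used alone misses about 30% of cancers. The two specimens go wrong in partly different people, and using both removes about half of the cores' misses. Mention the colon cancer so that pathology can choose immunostains to establish the tumor's origin.

Treat malignancy in either pot as a positive biopsy. Around 5% of cancers evade both, so if this growing nodule comes back negative, pursue repeat biopsy or excision.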